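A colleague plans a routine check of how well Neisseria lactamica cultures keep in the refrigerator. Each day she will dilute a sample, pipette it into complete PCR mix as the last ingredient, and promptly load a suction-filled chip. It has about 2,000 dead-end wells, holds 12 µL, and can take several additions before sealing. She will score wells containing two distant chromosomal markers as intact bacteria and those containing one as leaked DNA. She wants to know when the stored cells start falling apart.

The step to change is putting the bacteria into the PCR mix before loading. PCR reagents lyse N. gonorrhoeae, and although her species and formulation may behave differently, she cannot assume they are safe. DNA from cells broken in the tube would probably spread over separate wells, making storage look more damaging than it is. Adding the sample last still leaves some exposure.

If alkalinity is what breaks gonococci, a different brand of similarly alkaline mix would offer little protection. Changing the loading order keeps the cells away from every ingredient until they are in the wells. She should proceed as follows.

1. Dilute the starting culture in fresh medium to about 100 CFU/µL, and use that same dilution factor on later days.
2. Draw 2.5 µL of the suspension into the chip on its own.
3. Draw in 8 µL of PCR mix, made with 5 µL of 2x master mix plus primers, probes, BSA, Tween-20 and extra polymerase.
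4. Seal with oil immediately and cycle, beginning with 10 minutes at 95°C.
5. Spin another portion at 1,000 × g for 15 minutes and run its supernatant as a free-DNA reference.

With cultured gonococci, this procedure yields about as many double positives as the input predicts, and supernatant yields very few. Even untreated cultures carry traces of free DNA, so a few single positives on the first day need not mean damage.

Her quick premix could still be just as accurate. To find out, she should divide one culture and run replicate chips both ways at equal input. A loss of double positives or a gain in single positives with premixing would mean that it skews her measurement.

I recommend that she run this check at the outset and load the storage series in the order cells, mix, oil.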